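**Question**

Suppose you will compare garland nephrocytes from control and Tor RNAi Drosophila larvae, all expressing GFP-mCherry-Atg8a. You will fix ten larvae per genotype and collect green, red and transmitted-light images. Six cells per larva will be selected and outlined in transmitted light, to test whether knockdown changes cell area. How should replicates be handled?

**Model answer**

The images capture a marker whose removal may differ between groups, and faster removal can disguise high activity as low. Nephrocytes probably digest this reporter rapidly, leaving no large puncta and unreliable mCherry. An autophagy measurement would therefore use whole-cell GFP, with a decrease meaning more autophagy. Because laboratories disagree, that direction would need checking against induced and blocked controls.

Here, however, fluorescence determines neither which cells are chosen nor where their edges lie. The knockdown cells may well be dimmer, but their measured areas will be unaffected. Proceed normally: average the six areas within each larva, and compare the ten animal means per genotype with Welch's t-test.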